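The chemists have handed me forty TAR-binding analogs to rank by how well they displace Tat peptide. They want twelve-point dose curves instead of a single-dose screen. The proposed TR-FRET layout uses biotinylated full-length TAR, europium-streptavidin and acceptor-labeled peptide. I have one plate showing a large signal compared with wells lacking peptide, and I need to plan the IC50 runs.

These counts arise whenever donor and acceptor sit close together, whether or not Tat occupies the bulge. Streptavidin can produce a large nonspecific contribution even from the RNA side, perhaps through clustering, although that is unproven. Full-length TAR can add more. Good analogs could then give flat or incomplete curves, and I would wrongly call them weak.

My first curves will therefore use unlabeled Tat and TAR, with their arginine-substituted and bulge-deleted versions as negative controls. Only the wild types should drive the 665/615 nm ratio down. I will also put in each mutant as the labeled partner, expecting readings that approach the peptide-free wells. Behavior may vary with linker and buffer, so the proposed layout stays if it passes.

Otherwise I will rebuild with FLAG-Tat, europium anti-FLAG and a Cy5 hairpin of around 31 nucleotides, then repeat those controls. I expect fewer counts, but a tenfold competitor excess should remove well over half the signal. I will dilute the analogs only after I have seen that kind of displacement.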